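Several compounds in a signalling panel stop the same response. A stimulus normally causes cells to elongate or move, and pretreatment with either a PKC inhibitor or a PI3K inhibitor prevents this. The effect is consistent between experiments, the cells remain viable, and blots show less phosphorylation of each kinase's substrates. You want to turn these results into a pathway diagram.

Both kinases may be needed, but the drugs may instead share another target. Go6983 and LY294002, for example, both reportedly act on L-type calcium channels. Such an effect is reproducible, need not harm cells and can accompany real kinase inhibition, so your present controls cannot detect it. Steps 2 and 3 do the most to resolve this.

1. Compare the drugs' known off-targets at the concentrations used, and note any in common.
2. Retest each kinase with an inhibitor of different chemistry. Wortmannin at 1 µM or below is a suitable counterpart to LY294002. Drop pathways if you need the space.
3. Inhibit the common off-target with two drug classes, such as nifedipine and diltiazem for L-type channels. This particular explanation does not apply to cells without functional channels.
4. Run concentration series in stimulated and unstimulated cells. Be suspicious if stopping the response takes far more drug than suppressing the kinase.
5. Give activators without the stimulus, including those for the receptor's usual pathway, such as forskolin or 8-bromo-cAMP. These show sufficiency rather than necessity, and PMA does not activate atypical PKCs.
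6. Verify that any drug with no effect stayed active. Wortmannin breaks down in medium, so top it up and measure phospho-Akt through to the endpoint.
7. Assess other outputs, such as gene induction, separately. If they persist, the receptor is probably still signalling and only one branch is blocked.

Mark a kinase as required when independent perturbations give the same answer. When a second inhibitor suppresses it but leaves the response intact, the first probably acted off-target. Where you have only one inhibitor, report sensitivity to that compound.

Be equally strict about the channel. High doses of its blockers have other targets, and a block does not itself exclude the kinases. Knock the channel down, and measure whether the original inhibitors lower calcium entry.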